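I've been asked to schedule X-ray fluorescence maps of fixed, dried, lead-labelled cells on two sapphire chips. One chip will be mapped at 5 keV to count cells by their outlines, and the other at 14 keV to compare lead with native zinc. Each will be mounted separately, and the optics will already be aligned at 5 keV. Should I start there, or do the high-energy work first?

Two exposures in sequence make me ask whether the earlier can change what the later sees. Even dried cells can contract at 5 keV, probably because of dose, so that surface label mapped afterwards seems to lie inside. Labs differ on this, and I'd check it if I were ever overlaying both maps of one cell.

But the effect can only carry over if the same cell receives both exposures. My lead maps come from a chip that never meets the 5 keV beam, and their zinc reference is collected in the same spectra. Reversing the order would protect nothing and cost an energy change. I'll do the counting chip at 5 keV, swap chips, retune once, and map lead and zinc at 14 keV.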